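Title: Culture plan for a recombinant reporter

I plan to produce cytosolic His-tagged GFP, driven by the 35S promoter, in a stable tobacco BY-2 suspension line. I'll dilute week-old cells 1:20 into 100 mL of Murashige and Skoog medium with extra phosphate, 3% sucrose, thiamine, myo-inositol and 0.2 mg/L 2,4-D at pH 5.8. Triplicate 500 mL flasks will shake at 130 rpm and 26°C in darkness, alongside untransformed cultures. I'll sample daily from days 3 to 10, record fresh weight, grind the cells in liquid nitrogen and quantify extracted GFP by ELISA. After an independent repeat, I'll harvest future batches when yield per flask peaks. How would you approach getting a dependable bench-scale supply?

For a dependable supply, I need the cells to grow well and the GFP to be in the material that gets harvested. The medium, extra phosphate, auxin, temperature and dilution all suit BY-2, and 100 mL in a 500 mL flask at 130 rpm should provide adequate aeration. Darkness is no obstacle, because these cells live on sucrose, the 35S promoter does not require light, and GFP needs oxygen rather than illumination to mature.

Could much of the product be discarded with the medium? That would matter for a secreted protein, but cytosolic GFP should stay inside intact cells, largely apart from vacuolar and extracellular proteases. Ageing cells may leak or degrade some of it late in the culture. Daily sampling from days 3 to 10 should span rapid growth and stationary phase, so that loss would appear as a falling yield and steer the harvest earlier. Fresh weight also rises as cells take up water, but choosing the peak per flask avoids being misled by a changing yield per gram.

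Grinding in liquid nitrogen should release a soluble, compact protein like GFP efficiently, with little left in the debris. The ELISA could count some immature or clipped protein, but GFP generally folds well at 26°C and matures quickly relative to the culture period, so I doubt this would shift the best harvest day. Untransformed cultures cover background from plant material, and an ELISA avoids interference from cellular autofluorescence.

Over longer periods, expression in a suspension line can drift or become silenced. Nothing here suggests that this stable line is declining, though, and the independent repeat will test whether both yield and timing carry over to another passage.

I would go ahead as planned and harvest at the reproducible peak in yield per flask. The remaining risks look small, and I am fairly confident that this will provide a dependable bench-scale supply.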